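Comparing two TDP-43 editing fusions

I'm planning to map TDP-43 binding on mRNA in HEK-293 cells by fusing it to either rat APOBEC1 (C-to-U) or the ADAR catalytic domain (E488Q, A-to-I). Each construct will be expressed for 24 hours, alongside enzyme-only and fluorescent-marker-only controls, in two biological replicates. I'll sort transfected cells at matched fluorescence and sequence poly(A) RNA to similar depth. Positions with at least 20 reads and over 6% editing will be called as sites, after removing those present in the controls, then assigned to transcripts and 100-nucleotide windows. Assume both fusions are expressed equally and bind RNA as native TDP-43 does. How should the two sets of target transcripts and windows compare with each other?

A site is called only where binding brings the enzyme close to a base it can edit efficiently. APOBEC1 favours single-stranded cytidines flanked by A or U. ADAR favours adenosines in paired RNA, especially in a UAG context, and E488Q relaxes that neighbour preference without removing the need for pairing.

Could these preferences separate the maps despite identical binding? Across a transcript with several binding sites and thousands of bases, both enzymes have a good chance of finding something suitable. Within 100 nucleotides, there may be few suitable bases, and often only one enzyme will exceed 6% editing. Each can also reach bases brought close by folding, placing its marks in different windows. Subtracting controls removes background but cannot restore these missed sites.

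Expect substantial, incomplete overlap between target transcripts and much poorer overlap between windows, below the agreement between replicates of either fusion. A window marked by only one enzyme can still reflect real binding, so compare mainly by transcript and treat the windows as complementary, approximate maps.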